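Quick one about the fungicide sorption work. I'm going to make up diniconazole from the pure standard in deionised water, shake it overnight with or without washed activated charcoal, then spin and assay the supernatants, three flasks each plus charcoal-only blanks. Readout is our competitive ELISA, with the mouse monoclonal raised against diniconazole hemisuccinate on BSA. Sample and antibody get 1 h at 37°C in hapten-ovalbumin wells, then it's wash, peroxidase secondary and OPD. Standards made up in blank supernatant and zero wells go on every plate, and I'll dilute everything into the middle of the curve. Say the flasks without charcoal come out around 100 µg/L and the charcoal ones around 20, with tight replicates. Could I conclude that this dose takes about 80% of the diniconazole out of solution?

Yes, that dose removes about 80% of the dissolved diniconazole under your conditions, since (100 − 20)/100 = 0.80. The antibody might also recognise close relatives such as uniconazole, but they would have to be in the flasks to matter. You are starting with pure standard in deionised water, and an overnight shake with washed charcoal is not a plausible source of other triazoles. The no-charcoal flasks account for losses to the glassware, while the blanks and matched standards cover anything the charcoal releases into the assay. With tight replicates read mid-curve, you can report roughly 80 µg/L removed, along with the charcoal dose and contact time.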